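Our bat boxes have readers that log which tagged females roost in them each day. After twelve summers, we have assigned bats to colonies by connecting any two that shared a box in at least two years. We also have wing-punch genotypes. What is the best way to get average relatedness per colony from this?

Links pooled across years never expire, so colonies that gradually joined appear always to have been one, often through many connections. Before averaging, build annual networks, scoring each pair as twice their shared roost days divided by their summed detection days. Where modularity exceeds about 0.3, track the subsets' days together and apart. A sustained shift from separation to near-constant sharing means you should keep both original colonies and date their merger. Mere fluctuation suggests one colony with subgroups. These criteria aren't validated for bats, so report relatedness pooled and split.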